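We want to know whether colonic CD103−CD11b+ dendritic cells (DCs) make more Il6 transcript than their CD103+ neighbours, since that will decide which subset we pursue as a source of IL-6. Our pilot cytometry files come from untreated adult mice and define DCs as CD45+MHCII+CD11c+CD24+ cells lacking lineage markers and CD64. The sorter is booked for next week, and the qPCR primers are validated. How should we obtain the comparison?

In mouse colon, a CD64-negative cell with DC markers can still be a macrophage. About 30% of the usual CD103−CD11b+ gate expresses CD14, and that portion mixes CD26+ DCs with CD26− atypical macrophages.

**1. What would qPCR on the pilot gate measure?**

It would measure RNA pooled from both cell types. The atypical macrophages express abundant Il6, so their transcripts could make this DC subset seem the richer source. Adding F4/80, CD88 or CX3CR1 would not remove them, since they lack all three. Dumping CD14 would remove them at the cost of a Th17-inducing DC subset that belongs in the comparison.

**2. How should the sort be arranged?**

Add both CD14 and CD26, leaving CD14 outside the dump channel. CD88 is also helpful for clearing conventional macrophages and transitioning monocytes. Begin with live, lineage-negative CD45+MHCII+ cells and reject anything positive for Ly6C, CD64 or CD88. Select CD11c+CD24+ events, set aside the CD103+ comparison sample, and take the CD103−CD11b+ events onward.

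Display these as CD14 versus CD26. Position the gates using staining controls, with CD103+ DCs marking CD14−CD26+ and conventional macrophages marking CD14+CD26−. Collect three tubes: CD14−CD26+ conventional DCs, CD14+CD26+ colon-specific DCs and CD14+CD26− macrophages. Use the same stretch of colon from every animal, because the CD14+ subsets vary along its length.

**3. Which results answer the IL-6 question?**

Compare each CD26+ sample with the CD103+ DCs, and report the macrophages separately. If the excess Il6 appears only in the CD26− tube, it cannot be credited to DCs.

These identities come from a single laboratory and await precursor tracing and full transcriptional profiling. Spare some cells to confirm that the macrophages are vacuolated and readily ingest zymosan, while the DCs look dendritic and take up little.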